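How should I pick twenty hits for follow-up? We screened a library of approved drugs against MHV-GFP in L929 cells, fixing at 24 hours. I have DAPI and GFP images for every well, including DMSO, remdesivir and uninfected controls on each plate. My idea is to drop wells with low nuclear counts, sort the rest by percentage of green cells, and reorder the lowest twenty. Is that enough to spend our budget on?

Add a measurement of syncytia that does not depend on GFP before you sort anything. In this system, GFP peaks at roughly 20–24 hours and then fades quickly as cells die. Some fused cells stay on the plate as dark clusters of nuclei. They pass your cell-count filter and are scored as uninfected, so a well with advanced infection can look protected. Dark syncytia in the DMSO controls can also hide real inhibitors by lowering your baseline.

I would make the shortlist this way.

1. Segment the DAPI images, checking that big clumps are not thrown out as debris.
2. Measure green area, taking the threshold from uninfected wells.
3. Run SplitOrMergeObjects in CellProfiler to group nearby nuclei, and keep groups above an area or nuclear-count cutoff.
4. Mark some syncytia by hand, dark ones included. Adjust distance and size until you recover those while getting almost no detections in similarly dense uninfected wells.
5. Export nuclei, green area and syncytium count, normalised to imaged area. Export cluster area too, since several syncytia can merge into one.
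6. Divide the nuclei lying in green regions or syncytia by all nuclei, without double counting. Use DAPI area throughout if the clumps will not separate.
7. Rank by 100 × (DMSO − drug) / (DMSO − uninfected), with each plate's own control means.

Favour drugs that reduce both green area and syncytia and keep their nuclei, and confirm that remdesivir does so. A dim well full of syncytia suggests late infection or quenching, whereas a dim, empty well suggests toxicity or detachment. Scattered single green cells suggest blocked spread. During follow-up, test each hit on uninfected cells to exclude clumping.

How much this will change your ranking is uncertain, so overlay the masks and see what share of syncytia are dark. If they are rare, expect little change.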